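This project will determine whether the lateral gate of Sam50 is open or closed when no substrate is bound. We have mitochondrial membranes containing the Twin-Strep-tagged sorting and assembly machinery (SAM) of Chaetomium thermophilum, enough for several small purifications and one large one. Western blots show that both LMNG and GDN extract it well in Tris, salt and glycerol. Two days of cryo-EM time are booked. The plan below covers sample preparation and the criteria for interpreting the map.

**Rationale.** In ordinary detergent buffers, SAM can form inverted dimers through exposed barrel edge strands. Their gates are open, so even a sharp map could misrepresent the resting complex. Discarding dimers by chromatography or classification wastes material. We will therefore suppress pairing with arginine, which must be present from the moment of extraction.

**Preparation.** We will run matched pilots with and without arginine, working in the cold and checking pH after adding it.

1. Suspend membranes at about 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, protease inhibitors and 200 mM arginine.
2. Add LMNG last, to 2%, mix for 1.5 hours and clarify.
3. Bind to Strep-Tactin. Wash with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 0.02% GDN and 200 mM arginine.
4. Elute with that buffer plus 2.5 mM desthiobiotin.
5. Perform size exclusion without arginine in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Concentrate to about 5–6 mg/mL.

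**Primary readout.** We will compare eluates and final concentrates on blue-native PAGE and estimate the share of single complexes. We expect enrichment, with some dimers remaining. Because the best dose is unknown, we will vary it and scale up the lowest one that gives mostly single complexes with every subunit present on SDS-PAGE.

**Fallback.** If arginine fails, we will screen additives on purified protein from 20 to 95 °C at 1 °C per minute, recording unfolding and aggregation against buffer and water controls. Stability does not establish oligomeric state, so each hit must then be added at extraction and pass the native gel test.

**Interpretation.** We will inspect two-dimensional class averages for residual pairs and assign the gate conformation from single complexes only.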